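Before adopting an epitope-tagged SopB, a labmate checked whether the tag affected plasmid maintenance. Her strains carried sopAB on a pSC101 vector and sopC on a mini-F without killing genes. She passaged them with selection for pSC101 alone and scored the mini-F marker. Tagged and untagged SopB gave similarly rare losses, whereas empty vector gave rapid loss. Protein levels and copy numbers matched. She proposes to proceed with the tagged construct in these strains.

Her reading is sound. Near-normal stability deserves suspicion when the partition genes sit on the same plasmid as their centromere, because a substantially weakened protein can pass unnoticed there, even under a constitutive promoter. Her operon is on a different plasmid from sopC, so that source of masking is absent. Her controls also show a usable window, with the untagged protein stabilizing a plasmid that is otherwise readily lost.

She can finish the analysis in the normal way. For each culture, she should calculate loss per generation as L = 1 − (Fₙ/F₀)^(1/n), where F₀ and Fₙ are the fractions carrying mini-F at the start and after n generations. She should report the tagged-to-untagged ratio with its uncertainty, alongside the empty-vector rate. Any culture with no observed losses should be given an upper bound.

The conclusion is that the tag causes no detectable partition defect under these conditions. Her rates describe these strains and should not be quoted as natural F loss rates. She needs no further constructs to go ahead.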